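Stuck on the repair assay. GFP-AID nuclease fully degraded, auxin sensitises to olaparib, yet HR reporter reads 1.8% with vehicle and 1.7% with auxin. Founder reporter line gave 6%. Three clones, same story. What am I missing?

Your vehicle cells have already lost about 70% of their HR, so the GFP-AID fusion is probably hypomorphic, leaving auxin little to remove. Olaparib sensitisation could reflect residual activity or another role, such as fork processing.

Run the founder, TIR1-only parent and tagged cells without TIR1 together, including no-I-SceI and RAD51 knockdown controls to find the floor.

1. If tagging alone lowers HR, GFP's bulk is a likely cause. Rebuild with just mini-AID and HA, select by drug marker and check depletion by blot. Small tags can interfere too, so try the other terminus if uninduced HR stays below the founder's. Rescue with untagged cDNA would confirm a tag defect.
2. If the drop needs TIR1 plus tag, suspect basal degradation. Blot untreated levels and switch to OsTIR1(F74G) with 5-Ph-IAA.
3. If the parent is low too, check I-SceI delivery, S-phase fraction and reporter integrity.

With a GFP reporter, check that the tag's fluorescence stays outside your gate. Meanwhile, knock down the nuclease in the founder.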